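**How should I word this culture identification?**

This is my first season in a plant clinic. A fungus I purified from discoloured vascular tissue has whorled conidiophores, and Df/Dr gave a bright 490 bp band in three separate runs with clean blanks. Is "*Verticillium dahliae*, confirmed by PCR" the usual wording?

Write "presumptive *V. dahliae*; *Gibellulopsis nigrescens* not excluded". That similar-looking fungus occupies many of the same plants and can produce your band, as can some other *Verticillium* species. Repeating the PCR would simply repeat any cross-reaction, and blanks only reveal contamination. To earn "confirmed", sequence ITS using ITS1/ITS4 and show that it falls with *V. dahliae* in a tree of authenticated strains from both genera. Also rule out *V. longisporum* with A1f/A1r. How often Df/Dr misleads is uncertain, but you can check locally with known *G. nigrescens* DNA.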